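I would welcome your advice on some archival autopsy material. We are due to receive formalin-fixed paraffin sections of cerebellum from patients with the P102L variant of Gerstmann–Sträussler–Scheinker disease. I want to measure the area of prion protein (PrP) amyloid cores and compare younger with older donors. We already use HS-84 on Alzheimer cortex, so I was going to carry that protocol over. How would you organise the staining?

A plaque can fluoresce with HS-84 while its PrP core stays completely unlit. This happens with both HS-84 and pFTAA in fixed F198S cerebellum, where the dyes mark a rim that is probably amyloid-β (Aβ). Both do label A117V neocortical plaques. Neither finding settles P102L, so check core labelling before staining your series.

1. Take neighbouring 8 µm sections from a plaque-rich block. Stain one with HS-84 and the next with thioflavin S.
2. Give a third 88% formic acid for 15 minutes at room temperature, then 3F4 at 1:500. Stay with a mid-region PrP antibody, as those against the ends miss F198S cores.
3. Run your HS-84-positive Alzheimer cortex in the same batch, and leave one cerebellar section unstained to establish background.
4. Select plaques cut through the centre whose cores are positive with both thioflavin S and 3F4. A glancing cut through a rim can pass for a solid core.
5. Score HS-84 in the core and in the rim separately. This is the most important step, because simply calling a plaque positive would hide the failure.

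If confirmed cores fluoresce above background, keep HS-84. If they are dark while the Alzheimer control is bright, move to thioflavin S. That outcome tells you that cores are being missed, but not why. If the control fails or you cannot confirm any cores, repeat with fresh reagents or different sections.

Should you move to thioflavin S, add NAB228 at 1:200 on an adjoining section. Thioflavin S binds Aβ as well, and knowing where Aβ lies will help you keep rims out of your outlines. With either dye, a lack of tau is no reason to count rim signal as PrP. Avoid using 3F4 area for core size, since it includes diffuse deposits.

Then compare your age groups using whichever dye the check supports, with cores and rims in separate columns.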